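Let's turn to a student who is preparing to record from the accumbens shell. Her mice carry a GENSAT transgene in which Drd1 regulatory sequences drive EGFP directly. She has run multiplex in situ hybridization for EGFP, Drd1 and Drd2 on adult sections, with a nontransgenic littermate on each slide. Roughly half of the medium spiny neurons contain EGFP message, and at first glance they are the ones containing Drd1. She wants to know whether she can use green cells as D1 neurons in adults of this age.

You may remember a reason for caution with a similarly named mouse. When GENSAT Drd1-Cre is crossed to a floxed gene, the message can disappear from most shell D2 neurons as well. The evidence is limited, but one possible explanation is that a brief spell of Cre early in life leaves a permanent deletion. In that experiment you measure both populations against Cre-negative animals, and you use a germline null to learn what the probe detects after deletion.

Now look at what her mouse carries. The Drd1 sequences drive EGFP directly. There is no recombinase, and nothing gets cut out of the genome. If a neuron briefly switched on this transgene in the embryo, that message decayed long ago. Nor is there a deleted allele making a shortened transcript to confuse her probe. Her slides show present expression, so she can do the ordinary colocalization analysis.

She starts by setting the EGFP threshold on the nontransgenic sections, where any dots are background. Next she outlines the shell and classifies cells by Drd1 and Drd2 with the EGFP channel hidden, keeping the few double-positive cells in their own category. Then she reveals that channel and scores each cell.

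From those counts she calculates three fractions for each mouse. Cells positive for both EGFP and Drd1, divided by all EGFP cells, tell her how trustworthy the label is. The same numerator divided by all Drd1 cells tells her how complete it is. The share of Drd2-only cells containing EGFP tells her how much labeling is misplaced. Comparing the two populations within a section is perfectly sound here.

Last, she summarizes across animals. If the first two fractions are high and the third is near zero, her first impression was right. About half the neurons are labeled because about half are D1 neurons, and she can start recording.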